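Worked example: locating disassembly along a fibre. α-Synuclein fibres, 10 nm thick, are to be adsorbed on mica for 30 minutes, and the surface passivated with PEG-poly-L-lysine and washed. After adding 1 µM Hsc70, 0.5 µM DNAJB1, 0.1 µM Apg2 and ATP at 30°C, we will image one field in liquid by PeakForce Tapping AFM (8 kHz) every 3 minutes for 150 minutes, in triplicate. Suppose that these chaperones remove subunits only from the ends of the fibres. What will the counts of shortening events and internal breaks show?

If subunits leave only from ends, any internal gap I see needs another source, so I first wonder about the tip. Each fibre will be scanned about 50 times, and a mechanical cut would create two new ends that the chaperones could widen into a convincing break. To confuse the result, though, cuts would have to be about as common as shortening ends. PeakForce Tapping at low force exerts little lateral drag, and a 10 nm amyloid fibre supported on mica is robust, so I expect only occasional damage. Comparing with a previously unscanned field at the end would reveal it.

I also wonder whether the mica or polymer could block the ends. Some may be pinned, but their upper surfaces remain exposed to solution. Partial blocking would lower the number of events without moving them into the interior.

I therefore expect shortening events to dominate in all three runs, with fibres retreating from one or both ends and internal breaks at or near zero. Some ends may never move, and I would attribute the rare break to tip damage, an existing defect or two abutting fibres that had looked like one.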